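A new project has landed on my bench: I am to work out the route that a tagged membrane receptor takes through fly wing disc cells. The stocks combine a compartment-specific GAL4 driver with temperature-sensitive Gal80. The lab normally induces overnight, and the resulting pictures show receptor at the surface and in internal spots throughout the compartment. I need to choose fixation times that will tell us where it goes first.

Expression can become detectable just two hours after Gal80ts release, in single, well-spaced cells. For Notch, the protein is then still in perinuclear endoplasmic reticulum. Waiting overnight would lose both the isolation and that starting point.

I will give two hours at 29 °C, chase at 18 °C, and fix at zero, one, two and four hours. I will search full-height stacks at high magnification and confirm the first puncta with Calnexin. The evidence is limited to Notch, so I will lengthen the pulse if nothing appears and shorten it if cells merge.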